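A hasty reader takes normal-looking bacteria in fish-tank water to mean that antibiotics did nothing. Yet the community can shift during dosing and resemble controls a week afterward, possibly because water changes flush out drugs and bacteria.

Likewise, a brain region that looks dim on MRI a day after manganese tracer is injected may have been bright at six hours, probably before clearance outran supply. Both records begin too late to show the disturbance at its height.

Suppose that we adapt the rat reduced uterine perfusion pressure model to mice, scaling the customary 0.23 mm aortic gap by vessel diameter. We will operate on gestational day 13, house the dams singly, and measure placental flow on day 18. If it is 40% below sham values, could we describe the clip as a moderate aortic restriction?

This reasons backward across an unwatched interval, during which an effect can shrink. The clip is our dose, and day 18 is our washout sample. Although nothing is flushed away here, the circulation probably compensates, so we could mislabel a severe insult.

In rats, 0.23 mm cuts distal aortic flow by about 85% on placement, while a 35–40% cut needs roughly 0.43 mm. Mice require their own check.

1. Fit a flow probe below the clip site in pilot dams.
2. Record for ten minutes before clipping and five after, keeping anesthesia steady.
3. Adjust the gap in small steps, and call the restriction moderate only once the immediate fall is about 35–40%.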